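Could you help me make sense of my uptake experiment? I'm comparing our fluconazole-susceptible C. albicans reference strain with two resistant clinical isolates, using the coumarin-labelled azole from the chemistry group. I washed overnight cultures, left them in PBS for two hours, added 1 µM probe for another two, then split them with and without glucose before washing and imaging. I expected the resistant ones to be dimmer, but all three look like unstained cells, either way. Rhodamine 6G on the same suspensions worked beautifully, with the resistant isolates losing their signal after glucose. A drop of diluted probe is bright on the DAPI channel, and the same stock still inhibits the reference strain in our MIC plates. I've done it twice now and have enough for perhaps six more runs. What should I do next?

Label growing cells in rich medium, because loading in PBS is the likeliest problem. Unlike rhodamine 6G, coumarin azoles can leave even susceptible C. albicans dark in buffer, with or without glucose. Visible accumulation probably depends on growth, when cells are making ergosterol, though the mechanism isn't settled. With the reference dark, you can't conclude anything about this probe's efflux yet.

Spend the next run on the reference alone, using 50 µL samples to save probe, each with an unstained control:

- Dilute an overnight 1:50 into YPAD (YPD plus adenine) and shake for two hours at 30 °C. Add 1 µM probe directly for two more, using PBS only to wash and mount. Run a PBS-loaded sample alongside to check. Expect an endoplasmic reticulum pattern.
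- If it's dim, test dose and washout. Try 10 µM for an hour, and image after one quick cold rinse or unwashed, ideally by confocal in synthetic medium, since YPAD fluoresces.
- Check the filters against the chemists' spectra. A drop can look bright through a poorly matched cube, and aminocoumarins often do better with 405 to 440 nm excitation and cyan emission.

Once the reference is clearly above autofluorescence, compare all three strains at the lowest dose that works, using propidium iodide to exclude dead cells. Stay within about two hours, since the probe is an active drug and longer exposure can inflate uptake, probably by damaging membranes. Dark isolates only count if the reference labels in the same run. That should leave enough for three replicates.

If it stays dark, stop there and measure cell-associated fluconazole by LC-MS. Your rhodamine result already supports increased energy-dependent efflux in both isolates.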